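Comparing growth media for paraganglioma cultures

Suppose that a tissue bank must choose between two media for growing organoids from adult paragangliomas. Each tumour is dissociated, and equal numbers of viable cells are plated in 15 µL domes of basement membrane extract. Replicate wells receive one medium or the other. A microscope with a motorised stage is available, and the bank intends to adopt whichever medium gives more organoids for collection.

The comparison should cover the whole well. In cultures of the closely related adult pheochromocytoma, cells can leave the dome and form organoids outside it from about day 14. Those inside form a web at around three weeks, which contracts into a dense cluster at around four. If paraganglioma cells do likewise, counting only domes could rank a productive medium last. The pattern rests on little evidence, and it may change with tumour type or medium, so establish it for each condition.

1. Take a 4× tile scan from wall to wall at plating and every week, covering the floor and the depth of the gel. Trace the original dome boundary, and examine emerging structures at 10× or 20×.
2. Inspect the surrounding floor before every feed, noting whether organoids are attached or loose. Withdraw medium slowly by hand from an empty area, and examine it before disposal.
3. Tally outside organoids, organoid-like structures inside, and dense clusters separately. Use one size threshold for all donors and both media, and exclude aggregates visible at plating.
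4. Calculate yield as organoids divided by viable cells plated, leaving out dense clusters. Report it by location, and compare media within each donor on the same culture day.
5. To harvest, save the medium and rinse organoids from the floor before dissolving the dome. Put dense clusters in their own labelled tubes, since their role is unknown even when their markers resemble those of organoids.
6. Scan the emptied well, and compare the number recovered with the last count.

These handling steps are precautions based on where organoids can grow. Allow time for slow donors, because pheochromocytoma cultures may need five to nine weeks before first passage. Before adopting either medium, compare its organoids with the source tissue for synaptophysin, chromogranin A, SOX10 and nestin.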